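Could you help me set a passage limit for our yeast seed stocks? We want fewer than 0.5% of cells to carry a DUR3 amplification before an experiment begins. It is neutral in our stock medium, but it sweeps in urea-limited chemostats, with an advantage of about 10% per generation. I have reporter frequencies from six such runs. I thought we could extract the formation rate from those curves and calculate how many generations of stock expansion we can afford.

Your limit is roughly (0.005 − starting frequency)/rate generations, so any error in the rate passes straight into it. At your selection strength, a standard Wright–Fisher fit can follow the curves and recover the advantage while absorbing timing errors into a rate three to five times too high. You would retire stocks far too early.

Get the rate from a model of the vessel instead.

1. Simulate ancestor, amplified cells and other beneficial mutants from inoculation. Each grows at rS/(S + k), where r is its maximum growth rate, S is urea concentration and k is the half-saturation constant. Track urea inflow, outflow and consumption.
2. Draw Poisson divisions, washouts and mutations in short steps, setting r_variant = r_ancestor × (1 + s/ln 2) for advantage s.
3. Train a neural posterior estimator on 10,000–100,000 simulations with broad log-uniform priors, and fit each run separately.
4. Convert the posterior rates into generation limits and choose a cautious lower quantile.

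This rate remains model-dependent and may differ in stock medium, so check reporter frequencies during your first expansion.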